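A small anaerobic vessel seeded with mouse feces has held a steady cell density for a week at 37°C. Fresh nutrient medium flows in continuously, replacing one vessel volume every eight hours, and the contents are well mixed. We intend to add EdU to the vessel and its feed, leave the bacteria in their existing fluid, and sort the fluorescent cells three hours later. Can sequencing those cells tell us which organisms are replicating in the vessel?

Yes, for organisms able to incorporate the label. EdU marks DNA made during exposure, so the surrounding fluid must support replication. That requirement becomes a problem with supernatant from feces diluted tenfold in buffer, which gives virtually no signal unless broth is added. Here, a cell balance shows that it is met.

Let X be cell density, μ the net growth rate and D the dilution rate. For suspended cells:

dX/dt = (μ − D)X.

Density is steady, so μ = D = 0.125 per hour. The community is replacing the cells that wash out, with a doubling time of ln(2)/0.125, or about five and a half hours. DNA synthesis is therefore under way, and continued feeding sustains it. No extra broth is called for.

1. Take a starting sample and a no-EdU aliquot before dosing.
2. Bring the vessel and feed to 20 µM EdU, so that flow does not dilute the label. Maintain normal operation for three hours.
3. Fix the harvested cells and the control in 40% ethanol. Click both with 5 µM far-red azide, wash, and stain their DNA with SYBR Green.
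4. Observed positives include background, so calculate f = (positives / stained cells) in the sample − (positives / stained cells) in the control.
5. At event rate r and recovery q, labeled cells accumulate at f × r × q. Collecting N cells consequently takes N / (f × r × q). Use the measured f, because growth rate alone does not predict it.
6. Sequence the starting sample, the whole labeled harvest, the sorted positives and the sheath fluid. Compare positives with the whole harvest to identify enrichment, and use the sheath fluid to flag contaminants.

Enriched taxa were synthesizing DNA in the vessel during exposure. The converse does not follow, since slow growth or poor thymidine salvage may leave replicating cells dark. Test an isolate for labeling before drawing conclusions from its absence.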